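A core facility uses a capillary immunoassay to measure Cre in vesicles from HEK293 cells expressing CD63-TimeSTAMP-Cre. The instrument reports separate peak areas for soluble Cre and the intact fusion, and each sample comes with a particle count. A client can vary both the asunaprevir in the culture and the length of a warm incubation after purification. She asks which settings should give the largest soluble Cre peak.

Let L be total Cre per particle, f the fraction cleaved at isolation, and g the fraction of remaining fusion cut afterward. Free Cre per particle is then

F = L × [f + (1 − f) × g].

Inhibiting NS3 during culture protects L while pushing f toward zero, so that strategy depends entirely on g. Yet isolated vesicles show essentially no further cleavage, even when washed and warmed for days. Setting g to zero leaves F = L × f, which is tiny for drug-treated cultures.

Without drug, f is appreciable. L also remains useful, apparently because some fusion reaches vesicles before the slow protease acts. The client should therefore omit asunaprevir, harvest around 48 hours after transfection, and skip the incubation. A DnaB mini-intein with C1A and S155D may raise F further.

Estimate f as the free peak divided by the sum of both peaks, and rank preparations by free peak area per particle. Because g ≈ 0 rests on limited blot evidence, verify it with aliquots held for 0 and 24 hours at 37 °C.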